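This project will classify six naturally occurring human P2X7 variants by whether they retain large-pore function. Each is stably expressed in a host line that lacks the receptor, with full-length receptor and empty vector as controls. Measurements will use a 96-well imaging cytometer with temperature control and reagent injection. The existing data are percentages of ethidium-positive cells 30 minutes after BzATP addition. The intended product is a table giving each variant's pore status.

The existing percentages all come from one small dye at one late time. A variant with restricted permeability could accumulate enough ethidium to equal the full-length receptor while excluding larger molecules. No variant will therefore be classified from those data. Classification will rest on ethidium and the larger TO-PRO-3 together, supported by onset times.

**Acquisition.** Every line will receive each dye in separate wells under vehicle, BzATP, and BzATP plus a selective antagonist. Activation will be confirmed by a calcium rise that depends on extracellular calcium and falls with the antagonist. Wells will be read in batches small enough to allow a frame every few seconds for 30 minutes, at 37°C and controlled pH. Excitation and emission will be near 543 and 605 nm for ethidium, and 633 and 661 nm for TO-PRO-3.

**Scoring.** Detaching cells will be excluded because they can stain regardless of pore function. Each dye's cutoff will be the vehicle mean plus three standard deviations. We will report percent positive and time to first uptake beside the full-length values for the same dye.

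**Decisions.** Variants with antagonist-sensitive uptake of both dyes will be listed as consistent with a canonical pore, with any delay stated. Those admitting ethidium alone will be listed as ethidium-permeable without detectable large-pore formation under these conditions, however high their percentage. They will be retested with longer or stronger stimulation to distinguish exclusion from slow entry. Any run in which the full-length control excludes TO-PRO-3 will be repeated after troubleshooting.

**Supporting measurements.** We will record blebbing during acquisition, and caspase-3 activation and viability at about 20 hours. Lines with discordant dyes will be examined for truncated receptors by splice-junction PCR and an antibody independent of the C-terminus.

**Limits.** Evidence for dye discordance is limited, and its association with truncation is correlational. The assay will not identify ethidium's entry route. Because the dyes differ in charge, we will not estimate a size cutoff.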